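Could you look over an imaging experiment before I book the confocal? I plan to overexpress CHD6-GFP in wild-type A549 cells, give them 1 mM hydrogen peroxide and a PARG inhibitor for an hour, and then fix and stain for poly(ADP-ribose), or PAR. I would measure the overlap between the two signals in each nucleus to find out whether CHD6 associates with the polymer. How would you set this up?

Overexpressed CHD6 lowers peroxide-induced PAR in A549 cells, and blocking PAR breakdown with a PARG inhibitor does not prevent this. Your greenish nuclei will have little polymer to overlap with, so a poor score cannot rule out association. Supply the polymer yourself. Load streptavidin-agarose with biotin-PAR, quench with biotin and wash. Rotate 5 µL of beads with 2 mg of extract, containing 5 µM PARG inhibitor, for two hours at 4 °C, then wash and blot for GFP. Include biotin-only beads, GFP alone and CHD4, a known binder. Run this test of association with supplied PAR before booking the microscope.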